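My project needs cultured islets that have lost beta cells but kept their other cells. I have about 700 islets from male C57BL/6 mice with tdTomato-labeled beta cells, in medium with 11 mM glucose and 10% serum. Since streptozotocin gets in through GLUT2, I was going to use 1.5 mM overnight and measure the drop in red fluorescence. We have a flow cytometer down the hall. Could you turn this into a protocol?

The most important change is to titrate while measuring both populations. Over 16 hours, expect selective beta-cell loss near 1 mM, but near-total death at 1.5 mM, non-beta cells included. Red fluorescence would drop in either case. Whether the other cells die from direct toxicity or islet collapse is unresolved.

1. Rest the islets for 24–48 hours, then allocate 70–100 per condition.
2. Treat for 16 hours with vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved streptozotocin.
3. Include another 1.5 mM dish with 10 micromolar olaparib, present from three hours beforehand onward. This PARP inhibitor should prevent death, showing that the assay detects protection and that the killing is not simply rough handling.
4. Image the islets to check for disintegration.
5. Save the supernatant, which holds shed dead cells. Disperse the islets with trypsin and pool the two.
6. Add a viability dye brighter than beta-cell autofluorescence, along with counting beads, and run flow cytometry.
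7. Exclude debris. Count living tdTomato-positive cells, living tdTomato-negative cells and all dead cells. Leave the dead unclassified, since dying beta cells lose the reporter.
8. Express each group as a percentage of all cells, including dead ones. For each type, relative survival = living percentage after treatment ÷ living percentage in vehicle. Use the beads to check that recovery is similar across conditions, as this formula assumes.
9. Choose a dose where beta survival falls and non-beta survival remains near one. If both fall, lower it.

These doses rest on limited work from one laboratory, so repeat the titration with independent isolations. They do not establish thresholds for human islets, dispersed cells, brief exposures or animals. If you switch to cytokines, measure both populations again, because the usual TNF-alpha, IL-1beta and interferon-gamma mix kills both.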